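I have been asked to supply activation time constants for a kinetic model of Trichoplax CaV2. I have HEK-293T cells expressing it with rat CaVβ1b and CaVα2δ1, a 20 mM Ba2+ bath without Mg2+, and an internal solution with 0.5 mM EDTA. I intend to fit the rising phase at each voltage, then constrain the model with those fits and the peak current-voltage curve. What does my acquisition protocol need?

I should precede every test step with 50 ms at -200 mV, holding at -100 mV for 30 s between sweeps. My model will treat the sweeps as equivalent apart from voltage. Yet this channel's Ba2+ peaks, unlike its stable Ca2+ peaks, dwindle over successive plain steps, even with minute-long rests. I would be fitting rate constants to a curve warped by recording order.

With the prepulse, I can expect steady currents, smaller than an initial Ba2+ response without it. I'll collect every trace that way and include the prepulse in the model's voltage command.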